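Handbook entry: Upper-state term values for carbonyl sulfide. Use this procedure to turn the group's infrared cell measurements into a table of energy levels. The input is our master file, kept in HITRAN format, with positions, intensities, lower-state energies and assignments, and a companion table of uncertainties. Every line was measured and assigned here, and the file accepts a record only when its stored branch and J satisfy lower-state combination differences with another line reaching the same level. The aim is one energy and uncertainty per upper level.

Grouping by upper state is unsafe when branch labels have been taken on trust from a compiled database, since they can be wrong even where positions, intensities and lower states are right. Such lines first need identifying against their parent list. Our stored labels have already passed combination differences, which a wrong upper J would fail, so group on them directly.

1. Copy the master file and record its version. This lets someone else reproduce the table after more lines have been added.

2. Select one isotopologue, and use lower-state energies referred to a single zero. Mixing energy origins would introduce offsets between bands.

3. Set J′ to J″ − 1 for P lines, J″ for Q lines and J″ + 1 for R lines. Keep the lower state's e/f label for P and R, and reverse it for Q, as the electric dipole selection rules require.

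4. Calculate T = E″ + ν for each line. Combine the uncertainties of E″ and ν in quadrature to obtain σ, since both contribute to the result.

5. Group by upper vibrational state, J′ and parity. Keep e and f levels apart because their energies generally differ.

6. Take the weighted mean, Σ(wT)/Σw, with w = 1/σ², so that the best measured lines count most. Its statistical uncertainty is 1/√(Σw) for independent errors. Include any shared calibration uncertainty afterwards, because averaging does not reduce it.

7. Review the scatter within each group. Where it exceeds the stated uncertainties, look at the spectrum for blending or saturation, either of which can spoil a fitted line centre. Record the reason for any exclusion.

8. Report each level's labels, energy, uncertainty and number of contributing lines, so that users can judge how well it is determined.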